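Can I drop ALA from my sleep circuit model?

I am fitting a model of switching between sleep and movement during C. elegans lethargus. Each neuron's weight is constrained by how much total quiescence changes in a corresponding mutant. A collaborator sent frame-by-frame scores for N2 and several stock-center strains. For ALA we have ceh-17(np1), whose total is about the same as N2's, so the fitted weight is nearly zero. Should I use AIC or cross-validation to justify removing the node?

Keep the node for now, since both criteria would inherit a bias in your input. The distributed ceh-17(np1) strain has a second mutation, fln-2(ot611). Something in that background, possibly ot611 itself, brings total quiescence close to normal. After outcrossing, the mutant sleeps less, so your near-zero weight combines opposing effects.

Ask your collaborator to genotype fln-2 throughout the panel, including N2 and any males used in crosses. They should backcross to verified wild type, confirm that np1 is present and ot611 gone, and record the new line beside the stock and N2. Refit using the outcrossed data, including both kinds of bout duration.

You can run one check today. Pair every sleep bout with the motion bout just before it and fit:

`sleep_duration ~ previous_motion * genotype + (1 | worm)`

The interaction tests whether the mutant extends sleep after prolonged movement as N2 does. This coupling is defective with or without outcrossing, and fitting totals ignores it.

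Finally, ceh-17 is also expressed in SIA, so anchor ALA's weight with cell-specific ablation or activation data.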